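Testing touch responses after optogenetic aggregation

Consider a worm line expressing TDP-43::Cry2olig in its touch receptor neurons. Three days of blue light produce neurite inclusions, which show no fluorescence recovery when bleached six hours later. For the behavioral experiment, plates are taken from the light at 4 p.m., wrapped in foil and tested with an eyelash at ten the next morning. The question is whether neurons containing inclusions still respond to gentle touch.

The eighteen hours in foil matter most. Inclusions that are immobile at six hours can dissolve at around twelve, with signal eventually becoming mainly nuclear. Brief bleaching recordings miss loss this slow.

Findings vary between laboratories, so determine the lifetime locally. Count inclusions in separate cohorts after 0, 1, 6, 12, 16 and 24 dark hours, subtract age-matched unlit counts, and test touch while the excess remains near its starting value. Meanwhile, end illumination on the testing morning, finish within six hours and confirm inclusions in siblings.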